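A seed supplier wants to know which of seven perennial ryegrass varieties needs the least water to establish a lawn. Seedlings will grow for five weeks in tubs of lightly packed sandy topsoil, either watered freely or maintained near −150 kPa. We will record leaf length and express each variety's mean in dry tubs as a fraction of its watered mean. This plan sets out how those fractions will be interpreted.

The fractions may mainly rank tolerance of hard soil, because even lightly packed sandy soil can strengthen about threefold on moderate drying. Resistance of 0.75 MPa stunts well-watered wheat, although that evidence needs checking in ryegrass. We will therefore measure penetrometer resistance in both treatments. We will also grow each variety in wet, fertilised sand, with and without a surface load adjusted to match the dry tubs' resistance. If loaded-to-unloaded leaf length ratios reproduce the tub ranking, impedance is the likely cause, and we will make no claim about lower water needs.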